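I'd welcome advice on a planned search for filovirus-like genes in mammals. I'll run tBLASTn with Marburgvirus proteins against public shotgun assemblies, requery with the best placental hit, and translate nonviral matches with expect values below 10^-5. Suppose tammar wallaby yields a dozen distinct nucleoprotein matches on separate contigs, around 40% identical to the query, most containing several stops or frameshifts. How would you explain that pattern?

My first question is whether these sequences are really wallaby DNA, since shotgun assemblies can contain contaminants and errors. A filovirus has an RNA genome and no DNA stage, so it would not readily enter a genomic DNA library. A stray laboratory clone should closely resemble a known virus and have an intact reading frame. Here I have a dozen different, highly diverged sequences, most disrupted several times. Sequencing errors could supply an occasional frameshift, and unmerged alleles could inflate the count somewhat, but neither would create a family of nucleoprotein-like sequences.

Could the resemblance be chance? Around 40% identity over a short, repetitive stretch would not persuade me, particularly in the acidic C-terminal part of the nucleoprotein. Across a hundred or more ordinary residues at this expect threshold, it is good evidence of homology. Requerying with a placental hit could lead the search toward host sequence, so I would confirm that the matches return filovirus nucleoproteins in a reciprocal search, as I expect they will.

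That leaves a natural mechanism. Nucleoprotein messenger RNA is abundant during infection, and retrotransposon machinery such as LINE-1 can occasionally copy it into a chromosome. If that happens in the germline, the insertion can be inherited, accumulating stops and frameshifts when selection does not preserve its protein.

I would therefore read these as endogenous filovirus-like elements, mostly pseudogenes left by ancient integrations in the wallaby's ancestors. They indicate past infection by relatives of filoviruses and say nothing about current infection. The dozen copies could reflect separate insertions, later duplications or both, and the 40% identity is not a date, because the viruses have also evolved. I would examine the flanks for wallaby repeats and target-site duplications, then look for the same insertions in other marsupials to establish a minimum age.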